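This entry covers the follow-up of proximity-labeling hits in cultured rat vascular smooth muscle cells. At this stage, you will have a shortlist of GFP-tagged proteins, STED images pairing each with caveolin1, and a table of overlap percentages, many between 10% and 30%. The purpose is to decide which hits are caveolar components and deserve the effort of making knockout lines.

Reimage every hit with clathrin and caveolin1 together, and score caveolae one by one before choosing. The two structures are common neighbors, so a clathrin protein can reach the same modest overlap as a real partner of some caveolae. Neither coordinate randomization nor a uniform membrane label reproduces that proximity.

1. **Unroof the cells.** Bathe them in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA. Squirt on 2% paraformaldehyde from a 19-gauge needle, then postfix in 4%. This clears fluorescence from cytosol and vesicles.
2. **Stain three targets on one coverslip.** Combine Atto647N anti-GFP nanobody, rabbit anti-caveolin1 with Alexa594, and mouse anti-clathrin heavy chain with Alexa488, depleting at 775, 775, and 592 nm. A separate clathrin coverslip cannot reveal each caveola's neighbors.
3. **Run cavin1 and dynamin2 in parallel.** Cavin1 calibrates true localization, while dynamin2 shows what clathrin association can produce.
4. **Measure occupancy.** Divide the number of caveolae with above-background signal within about 75 nm of their centers by the total. Score clathrin too, including rims, where misleading signal can originate.
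5. **Separate caveolae by distance from clathrin.** Recalculate occupancy on each side of a cutoff 100–150 nm from its edge, because borrowed signal should fade with distance. Test other cutoffs, since this safeguard is unvalidated.
6. **Average about 100 aligned caveolae.** Compare radial profiles with caveolin1, and view single spots, because unoccupied caveolae weaken the average.
7. **Advance the convincing hits.** Their signal must follow caveolae, remain away from clathrin, and surpass chance and dynamin2. Record overlap seen only beside clathrin as unproven.
8. **Verify the location.** Stain the endogenous protein, since tagged proteins can mislocalize, and take doubtful cases to correlative platinum replica electron microscopy.

Keep negative hits on file, because fixed bottom membranes may not reveal brief, sparse, or weak binding.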